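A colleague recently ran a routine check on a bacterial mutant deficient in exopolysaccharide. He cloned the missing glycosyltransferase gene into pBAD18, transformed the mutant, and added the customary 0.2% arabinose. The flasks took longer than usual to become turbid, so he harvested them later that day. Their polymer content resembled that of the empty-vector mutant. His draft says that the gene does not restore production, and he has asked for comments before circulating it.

The slow growth after induction is the telling detail, because it suggests that the construct is burdening the cells. An overabundant glycosyltransferase can hold polysaccharide at mutant levels even when promoter leakage alone would restore it. The evidence for that is limited to a single gene, so he should test the possibility before changing his conclusion.

I would ask for mutant and wild type, each with and without the insert, started without arabinose. He should split them into glucose-free medium with no inducer, 0.2% and preferably intermediate amounts, then use growth curves to harvest at equivalent stages.

Using density-corrected yields at each dose, he can score percent rescue as 100 × (mutant with insert − mutant with vector)/(wild type with vector − mutant with vector).

The uninduced score matters most, since reproducible recovery there overturns his draft. If inducing the insert also impairs the wild type, his original negative carries no weight. Incomplete recovery without such harm warrants more inducer. Failure throughout warrants a single-copy, native-promoter construct before he dismisses the gene.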